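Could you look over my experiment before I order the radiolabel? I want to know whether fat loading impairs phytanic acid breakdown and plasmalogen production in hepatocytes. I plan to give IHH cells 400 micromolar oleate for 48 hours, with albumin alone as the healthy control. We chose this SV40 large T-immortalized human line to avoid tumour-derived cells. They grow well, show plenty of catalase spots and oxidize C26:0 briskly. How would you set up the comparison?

Most people would take those checks as proof of healthy peroxisomes and go straight to oleate versus albumin. In IHH cells, that probably compares two deficient cultures. The line lacks PEX7, the import receptor for PTS2-tagged enzymes, including phytanoyl-CoA hydroxylase and alkyl-DHAP synthase. Both your outcomes depend on it, whereas catalase enters through PTS1 and β-oxidation is preserved.

The most useful change is to switch cells. Study phytanic acid in HepG2 and plasmalogens in control skin fibroblasts. HepG2 plasmalogens vary between laboratories and can be very low, so measure yours before using it for both.

The IHH finding rests on one stock. Treat yours as affected until you have worked through these checks beside HepG2 and, ideally, a known PEX7-deficient culture.

1. Add thiolase to your catalase stain. If only thiolase is diffuse, PTS2 import is selectively blocked. If both are, suspect a broader defect.
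2. Run immunoblots for thiolase and alkyl-DHAP synthase. Import leads to cleavage, so precursor bands alone indicate failure.
3. Assay both oxidation pathways with labelled substrates, comparing pmol per hour per mg protein across cultures. Low α-oxidation alone could also be a hydroxylase defect, but that would spare thiolase import and plasmalogens.
4. Determine the C16:0 or C18:0 dimethylacetal to methyl ester ratio in IHH, HepG2 and control fibroblasts together, taking the fibroblasts as normal.
5. Introduce PTS2-GFP with either PEX7 or its co-receptor PEX5L, since losing either can block this route. After three days, expect spots only with PEX7.
6. Finish with a PEX7 blot and PCR of all its exons. Expect no protein and no exon 1 product, which suggests a deletion.

If you are tempted to use PEX7-complemented IHH as your healthy control, first show that both metabolic outcomes recover. Only rescue of import has been reported.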